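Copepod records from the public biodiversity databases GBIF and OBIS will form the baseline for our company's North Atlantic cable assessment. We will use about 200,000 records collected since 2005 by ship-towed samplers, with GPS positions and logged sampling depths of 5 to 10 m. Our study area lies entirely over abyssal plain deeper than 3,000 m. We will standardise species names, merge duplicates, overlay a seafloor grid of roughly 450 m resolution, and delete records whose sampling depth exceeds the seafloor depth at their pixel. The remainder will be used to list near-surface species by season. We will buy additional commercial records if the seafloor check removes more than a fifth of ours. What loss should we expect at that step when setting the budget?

A record is deleted only when its logged sampling depth is greater than the grid depth at its coordinates. Here that means comparing 5 to 10 m with more than 3,000 m, so something would have to be wrong by about three kilometres vertically before a record failed.

Grid resolution is the first candidate. A 450 m pixel averages the seabed within it, which matters beside coasts and steep island slopes, where a valid sample can appear to lie underground. On an abyssal plain, relief within a pixel is slight. Even where the grid is interpolated and wrong by a few hundred metres, well over two kilometres of clearance remain.

Position is the next. GPS errors amount to metres, although a towed sample may cover many kilometres and be assigned to a single midpoint, and databases sometimes round coordinates. Either could move a record by many pixels, but it would still land over deep water. A grossly wrong coordinate that put it on land would place it outside the study area altogether, so it would not be among those tested.

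The depth field could also contain mistakes, such as feet entered as metres or water depth entered as sampling depth. Confusing feet and metres changes the value about threefold, which is nowhere near enough. A record carrying the water depth would not belong to a set already logged at 5 to 10 m. Merging duplicates may reduce the total noticeably, but that happens earlier and does not count as loss at the seafloor check.

To trigger a purchase, roughly 40,000 of the 200,000 records would have to fail, or a fifth of whatever remains after merging. I can find no physical route to even a small share of that.

The expected loss at this step is essentially zero, and I am very confident of it. Go ahead as planned, and budget for no commercial records on account of the seafloor check.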